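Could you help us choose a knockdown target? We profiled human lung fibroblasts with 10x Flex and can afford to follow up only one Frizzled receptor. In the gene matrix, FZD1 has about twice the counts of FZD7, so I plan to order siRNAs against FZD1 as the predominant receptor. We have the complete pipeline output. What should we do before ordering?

First compute each receptor's per-probe means across real cells, zeros included, from the raw probe matrix. Flex probes for one gene can differ over a hundredfold, so your twofold gap could simply reflect how many work. Try dropping probes below 20% of their gene's best, averaging the remainder per cell, and normalizing. Repeat at 10% and 30%, and compare each ranking with your original. This adjustment is unvalidated and does not give absolute abundance, so if the lead shrinks or reverses, measure both transcripts independently before choosing.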